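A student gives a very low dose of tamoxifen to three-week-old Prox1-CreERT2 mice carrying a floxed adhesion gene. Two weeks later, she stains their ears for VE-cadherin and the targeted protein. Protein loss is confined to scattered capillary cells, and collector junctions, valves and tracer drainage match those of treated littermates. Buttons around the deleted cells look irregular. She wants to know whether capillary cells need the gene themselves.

The usual approach assigns a defect to the cells that lost the gene, and its flaw is that capillaries also depend on the collectors they empty into. Severe collector damage can disorganize buttons within two weeks, even where the gene is intact.

An abnormal button can therefore arise through local gene loss, collector failure or both. Here the collectors retain the protein, look normal and drain normally. Removing that route leaves local gene loss, so the ordinary mosaic comparison applies.

Identify capillaries by their blind ends. Measure button length, spacing and orientation around deleted cells, around undeleted cells that do not touch them, and in capillaries of tamoxifen-treated control littermates. For each measure, calculate the deleted-cell mean minus the undeleted-cell mean within each mouse, then test those differences across mice. Gaps alone do not count as damage, because healthy buttons are discontinuous.

If the irregularity follows the deleted cells while undeleted cells stay within the control range, she can conclude that the requirement is cell-autonomous.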